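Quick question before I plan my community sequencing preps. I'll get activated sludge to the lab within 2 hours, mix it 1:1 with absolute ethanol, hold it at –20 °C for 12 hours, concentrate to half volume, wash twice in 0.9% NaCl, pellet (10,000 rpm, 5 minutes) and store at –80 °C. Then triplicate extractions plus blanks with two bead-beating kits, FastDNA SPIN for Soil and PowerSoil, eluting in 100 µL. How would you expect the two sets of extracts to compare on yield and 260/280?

Both kits break cells with beads, precipitate protein and bind DNA to silica. FastDNA pairs a harsh mixed-bead matrix with a high-capacity silica suspension, whereas PowerSoil generally disrupts flocs less thoroughly and loses some DNA during inhibitor removal. Could the ethanol make more protein carry through? Hardly, since two washes remove nearly all of it, and the lysis buffers denature proteins anyway.

So expect higher yields from FastDNA, roughly twofold to several-fold, with correspondingly more concentrated 100 µL eluates. Both sets should have similar 260/280 ratios, around 1.8 to 2.0. The blanks should contain too little DNA to quantify or give a meaningful ratio. Your fixation and storage can stay as planned.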